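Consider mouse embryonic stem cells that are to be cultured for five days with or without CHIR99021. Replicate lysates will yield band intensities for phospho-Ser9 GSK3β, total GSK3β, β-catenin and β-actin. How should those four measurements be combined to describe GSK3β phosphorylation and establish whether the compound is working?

The usual phospho/total ratio hides which band moved. Each intensity reflects abundance multiplied by loading. Dividing phospho signal P by total T cancels loading, but halving T doubles P/T with P unchanged.

CHIR99021 temporarily lowers T in embryonic goose skin. That isn't established in mammalian cultures, so measure it here. Cancel loading with actin, A, checked by total-protein staining, and report P/A and T/A separately against vehicle.

Since inhibition spares β-catenin without needing Ser9 phosphorylation, try β-catenin/A above vehicle variation as the pass criterion, and impose no condition on T.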